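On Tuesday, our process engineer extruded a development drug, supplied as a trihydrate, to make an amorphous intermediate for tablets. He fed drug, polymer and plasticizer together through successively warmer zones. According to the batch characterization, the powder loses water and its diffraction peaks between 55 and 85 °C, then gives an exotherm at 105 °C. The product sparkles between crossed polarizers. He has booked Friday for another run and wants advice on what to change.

Most people would turn up the barrel temperature. That means struggling to dissolve anhydrous crystals that probably formed while the polymer was still softening, after the drug's brief disorder had passed.

On Friday, he should melt the polymer and plasticizer alone, bring that melt down to about 70 °C, and introduce the trihydrate through a separate port with a 90° kneading block directly after it. Prompt kneading matters because unmixed drug can recrystallize even in cool melt. The benefit is unproven for this compound, so he should include a matching anhydrous control.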